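A marker is only known to be specific among the cells that were checked. Take the G42 mouse, whose label identifies rapidly firing inhibitory neurons in neocortex. Move your electrode to olfactory cortex and the labelled cells are a different, slower population, needing far less current to excite.

Or take infected skin, where cells that probably don't descend from monocytes nevertheless wear several macrophage markers. Without an extra stain for Ly6G, their protective work gets assigned to macrophages. In both places, new surroundings bring new cells under an old name.

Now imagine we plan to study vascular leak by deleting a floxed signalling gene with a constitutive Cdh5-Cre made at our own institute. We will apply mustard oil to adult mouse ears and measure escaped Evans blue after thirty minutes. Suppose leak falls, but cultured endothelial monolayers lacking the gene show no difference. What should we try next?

Our only reason for calling the animal's response endothelial would be the name on the driver. As in the skin example, another population could be doing the work, and mustard oil provokes leak partly through sensory nerves.

One constitutive Cdh5-Cre, JAX 033055, is known to recombine in almost all dorsal root and nodose neurons, probably through temporary embryonic expression. Sympathetic stellate neurons are spared. For our line and allele, that is a suspicion to test before building fancier cultures.

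Cross in a reporter and count labelled NeuN-positive cells in several untreated adults, sampling dorsal root ganglia and the other sensory ganglia serving the ear. Then repeat the leak assay with the same floxed allele and Tie2-Cre, which spares dorsal root neurons. Check its ganglia too, and confirm endothelial deletion with both drivers. If leak falls only when neurons lose the gene, investigate the nerves next.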